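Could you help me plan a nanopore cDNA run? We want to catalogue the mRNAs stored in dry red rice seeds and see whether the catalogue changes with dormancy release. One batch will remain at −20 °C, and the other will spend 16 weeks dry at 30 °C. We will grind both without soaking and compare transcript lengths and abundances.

Allow for unequal RNA quality. Once imbibed, one red rice afterripened this way scores roughly two RNA Integrity Number (RIN) units below dormant seed, though it germinates fully. Dry seeds may or may not differ, so pilot both batches before imposing a cutoff that could exclude one.

If they differ, try another starch-tolerant extraction on both, and adopt it if scores recover. Otherwise, prepare both identically and report RIN as confounded with dormancy status. Breakage shortens long reads, so start with a small run of both batches and compare coverage before ordering more flow cells.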